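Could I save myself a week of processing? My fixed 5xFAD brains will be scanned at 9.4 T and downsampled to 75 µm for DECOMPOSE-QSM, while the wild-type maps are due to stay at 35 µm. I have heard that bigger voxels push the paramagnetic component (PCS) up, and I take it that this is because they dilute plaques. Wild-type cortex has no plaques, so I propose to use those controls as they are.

These maps come from gradient-echo data passed through unwrapping, background removal, inversion and decomposition, and downsampling changes what enters that chain. In fixed amyloid cortex, the outcome is higher PCS and lower diamagnetic magnitude. Plaque dilution is only one candidate explanation, though. The processing might respond to voxel size, lower noise or truncation ringing without any plaques, and then my controls would shift too. Leaving them at 35 µm could hand me a false genotype effect.

So I need to crop the control k-space to 75 µm at an unchanged field of view and repeat all four stages. Averaging the finished maps would bypass them.

I can test my assumption along the way by comparing fine and coarse means in identical cortical regions for each genotype, avoiding vessels and artifacts. A much smaller shift in wild types would point to plaques, and a similar one to processing or other tissue structure. Either way, I will spend the week and compare the genotypes at 75 µm.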